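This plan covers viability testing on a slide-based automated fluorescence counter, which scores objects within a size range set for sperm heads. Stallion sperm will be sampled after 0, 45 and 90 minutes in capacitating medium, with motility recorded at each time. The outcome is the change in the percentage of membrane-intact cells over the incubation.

Under capacitating conditions, it is mainly the swimming sperm that clump, so a size filter discards living cells and can understate viability by tens of points. We will apply a fixable viability dye that the counter can detect, fix in 2% paraformaldehyde, wash, and disperse with 1% Triton X-100 followed by Accumax. Staining comes first because dispersal damages membranes. A nuclear counterstain will identify all cells. This adaptation from flow cytometry needs validation, so we will inspect images for aggregates and confirm that viability roughly equals or exceeds total motility.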